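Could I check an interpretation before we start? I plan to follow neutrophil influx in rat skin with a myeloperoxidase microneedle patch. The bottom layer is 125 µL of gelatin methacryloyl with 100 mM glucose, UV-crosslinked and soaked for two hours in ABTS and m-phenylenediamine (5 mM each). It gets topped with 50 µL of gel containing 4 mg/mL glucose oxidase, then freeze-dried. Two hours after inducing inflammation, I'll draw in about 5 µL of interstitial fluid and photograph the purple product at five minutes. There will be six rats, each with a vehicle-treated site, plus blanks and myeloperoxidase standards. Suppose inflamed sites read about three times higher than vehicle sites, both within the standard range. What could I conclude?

Let's start with what the fluid brings. Could its own glucose and peroxide drive the colour? Five microlitres at roughly 5 mM glucose supplies 25 nmol, against 12,500 nmol cast into the gel. Our two-hour soak also washes glucose out, but even 1% retention leaves five times the tissue's contribution, and both sites share a blood supply. Tissue peroxide is usually micromolar, small beside what the oxidase generates, and still needs a peroxidase to make colour quickly. Neither is likely to create a threefold difference, though adding 100 mM glucose to the soak would cheaply prevent the loss.

Next, the needles can draw blood, and haemoglobin and eosinophil peroxidase also oxidise these dyes. Haemoglobin is a much weaker catalyst, so we would need appreciable bleeding mainly at inflamed sites, and we can reject bloodstained patches. At two hours, neutrophils should dominate most acute inflammatory infiltrates.

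So, with low blanks and same-batch standards, we can conclude that inflamed fluid has about three times the peroxidase activity, most likely from myeloperoxidase, supporting neutrophil recruitment and activation. That need not mean three times as many neutrophils, because we sample released enzyme, which depends on degranulation as well as cell number.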